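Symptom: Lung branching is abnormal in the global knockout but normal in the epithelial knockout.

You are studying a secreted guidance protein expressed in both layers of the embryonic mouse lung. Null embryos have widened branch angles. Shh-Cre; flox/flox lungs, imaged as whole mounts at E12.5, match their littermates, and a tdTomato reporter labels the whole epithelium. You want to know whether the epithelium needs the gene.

Possible cause: Some epithelial cells still make the protein and share it with their neighbors. Shh-Cre starts early, but its efficiency varies with the allele, and tdTomato shows recombination only at the reporter locus.

What to do:

1. Measure deletion of the floxed exon in epithelium sorted while branches are forming.
2. Repeat the cross with another epithelial driver, such as Sox9-Cre, alongside Cre-only controls. A later driver can uncover a defect that an earlier one missed.
3. Score angles and normalized spacing at several stages, concentrating on branches formed after Cre becomes active. Report the fraction of embryos affected.
4. If the lines disagree, compare their efficiencies and domains. Sox9 is also expressed in airway cartilage precursors, so exclude effects of deletion there.

For now, write: "No branching defect was detected in Shh-Cre; flox/flox lungs at E12.5. Deletion may be incomplete, so an epithelial requirement remains possible."

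Experience varies between labs, and neither driver is known to be generally better. Check both on your allele.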